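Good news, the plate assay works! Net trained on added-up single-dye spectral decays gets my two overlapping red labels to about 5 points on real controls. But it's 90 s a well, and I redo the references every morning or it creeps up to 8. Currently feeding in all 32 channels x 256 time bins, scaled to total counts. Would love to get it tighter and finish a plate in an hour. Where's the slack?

My bet is that the slack is in drift and oversized inputs, so you may not need 90 s. Assuming 96 wells, you have about 30 s each plus stage moves.

1. Test that first by randomly keeping a third of the photons in your control files. If the error barely moves, shorten the read now. If it approaches 9 points, you're photon limited.
2. Tackle the drift, probably in timing. Record the instrument response with each plate, align to it, and train with shifts matching your daily variation. Keep single-dye and blank wells on every plate.
3. Subtract background and bin to about 8 spectral bands by 16 time gates, narrowest early. Train with Poisson noise at the 30 s count level.
4. If the labels' lifetimes differ clearly, try dropping dim bands and scaling each remaining decay to its own peak, after summing the references. Total-count scaling lets the net rely on small spectral differences that real wells may not reproduce. This won't always help, so compare both scalings on real controls.
5. If photons are limiting, raise excitation or widen collection, watching for bleaching and pile-up. Tripling the count rate recovers the lost time.
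6. If errors are consistently biased, calibrate on 10 to 20 real mixtures, since summed references miss dye interactions and matrix effects. Validate on another day's plate.

Also try a Poisson fit of the two references plus background. If it matches the net, use it, as new references need no retraining. If both stall at 5 points even with long reads, check control pipetting, then consider a better separated label.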